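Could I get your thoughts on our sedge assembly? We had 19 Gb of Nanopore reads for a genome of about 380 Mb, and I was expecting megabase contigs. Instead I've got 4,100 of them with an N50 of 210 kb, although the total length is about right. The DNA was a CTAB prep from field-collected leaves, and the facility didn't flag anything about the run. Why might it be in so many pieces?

My best bet is that the reads are too short. You have about 50x, which is enough, but contiguity depends on reads spanning repeats, and CTAB preps from field leaves often contain plenty of broken DNA. A facility may not flag that if yield is good. Run NanoPlot and look at the read N50 and the amount of sequence in reads over 20 kb. An N50 below about 8 to 10 kb would make this the likely cause, whereas 15 to 20x in reads over 20 kb would point elsewhere.

Next comes heterozygosity, which breaks contigs where haplotypes diverge. It usually inflates the total, but a correct length doesn't exclude it. Map the reads back with minimap2 and plot depth. A substantial peak at half the main depth, especially with many duplicated BUSCOs, calls for purge_dups or a haplotype-aware assembler.

That plot also tests the third possibility, that your nuclear coverage is well below 50x. Chloroplast, fungal and bacterial DNA can take a sizeable share of a leaf prep. If the main peak is below about 25x, check where the reads went with BlobToolKit. Removing contaminants will tidy the assembly, but only more sequencing restores depth.

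If length and depth look healthy, suspect the assembler, particularly if it was wtdbg2 or miniasm. Reassembly is worth trying anyway. Use super-accuracy basecalls, drop reads under 5 kb provided you keep at least 30x, and compare Flye (--nano-hq) with NextDenovo. For R10.4.1 reads, try hifiasm with --ont first, especially if heterozygosity is high.

If the reads are short, add one run of longer ones. Use young leaves, kept dark for two days and flash-frozen, isolate nuclei before lysis, handle with wide-bore tips and finish with a Short Read Eliminator step. If you need chromosomes, Hi-C can scaffold even these contigs, while for gene content alone, the present assembly may already do if BUSCO completeness is around 95%.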